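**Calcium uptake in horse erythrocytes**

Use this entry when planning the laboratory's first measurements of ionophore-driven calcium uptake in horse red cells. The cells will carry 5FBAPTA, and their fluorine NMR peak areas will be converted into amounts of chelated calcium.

Free and calcium-bound chelator resonate separately, giving areas F and B. Calcium-loaded human erythrocytes add a broad peak, P, near 7.3 ppm at 37 °C but not 20 °C, about a third of their warm lysates' calcium-dependent signal. Horse cells might too.

1. Wash and lyse partly calcium-loaded cells for clearer spectra.
2. Record at both temperatures, with an intensity reference and similarly high signal-to-noise, so areas are comparable.
3. To identify P, seek a broad peak that raises the bound fraction on warming and grows with added calcium.
4. Unless two peaks suffice, run washed lysates at 37 °C and adopt (B + P)/(F + B + P) as your working estimate of bound fraction.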